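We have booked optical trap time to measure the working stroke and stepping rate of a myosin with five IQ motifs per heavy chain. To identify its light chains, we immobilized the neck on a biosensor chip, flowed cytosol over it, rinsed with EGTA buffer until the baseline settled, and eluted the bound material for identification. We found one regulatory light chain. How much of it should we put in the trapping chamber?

Possibly none. Rinsing a chip, like washing beads, preserves the tightest binder and can erase calmodulin, even when calmodulin occupies most of the working neck in EGTA. Compare captures in 1 mM calcium and 1 mM EGTA against an IQ-free surface. Either way, make the motor with both chains and keep calmodulin present during purification. Before trapping, measure calcium-free gliding while varying calmodulin over 0–10 µM, the regulatory chain, and both together. Should calmodulin restore speed and surplus regulatory chain reduce it, add only saturating calmodulin to the chamber. Coexpression will provide the other chain.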